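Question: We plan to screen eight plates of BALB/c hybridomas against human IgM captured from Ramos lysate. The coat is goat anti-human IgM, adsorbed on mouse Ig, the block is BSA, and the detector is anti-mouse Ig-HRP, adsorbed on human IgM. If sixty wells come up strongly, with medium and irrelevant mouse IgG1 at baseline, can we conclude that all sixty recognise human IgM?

Best answer: Poor blocking is the obvious suspect with so many hits, but a flat IgG1 control argues against generally sticky wells.

Notice, though, that your negative control represents only one of the kinds of molecule in your samples. A control cannot reveal unwanted binding that depends on a structure it lacks.

Here that structure is the μ chain. Anti-human IgM serum can capture mouse IgM even after adsorption on mouse Ig, probably because a largely IgG adsorbent leaves behind antibodies to shared μ epitopes. Your conjugate will detect that IgM, however well it was itself adsorbed. Any of the sixty could simply be an IgM secretor, so the count may be far too high.

To sort them, isotype the hits and repeat the assay with and without lysate, adding an irrelevant mouse IgM control. Run protein G-HRP beside your present detector, because it binds IgG and passes over IgM. It also binds intact goat IgG, so give its plates a F(ab')2 capture coat.

Lysate-dependent wells that score with both detectors are IgG candidates, to be confirmed on purified antigen. Those seen only by anti-mouse Ig may be weak IgG hits or IgMs. Judge the IgMs on directly coated human IgM, with no capture serum present.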